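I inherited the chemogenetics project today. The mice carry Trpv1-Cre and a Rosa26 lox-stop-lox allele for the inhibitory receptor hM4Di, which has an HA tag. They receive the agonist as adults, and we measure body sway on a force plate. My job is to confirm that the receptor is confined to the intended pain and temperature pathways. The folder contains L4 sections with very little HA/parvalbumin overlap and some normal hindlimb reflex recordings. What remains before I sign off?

Signing now could mean blaming pain fibers for sway caused by inhibiting back muscle afferents. Proprioceptor gene expression varies with muscle target, and some back-type cells pass through a Trpv1-positive stage before birth. Once their stop cassette is excised, the receptor stays on. Adult dosing doesn't help me, and adult TRPV1 staining won't identify them.

Only around one L4 proprioceptor in ten is back-type, against more than half at mid-thorax. Sparse lumbar overlap and good leg reflexes are what I'd expect either way.

I'll start with T6-T9 and L3-L4 ganglia and calculate, for each level, the fraction of parvalbumin/Runx3 cells carrying HA. Cell totals won't help, since nothing is being killed.

Next I'll use a reporter cross to look for labeled spindle and tendon organ endings in erector spinae alongside quadriceps. In cord stained for VGLUT1 and ChAT, I'll compare labeled boutons in the median motor column with those in the lateral column.

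If the back pathway is labeled, I must report it as a possible contributor. Labeling alone won't tell me whether it changes sway.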